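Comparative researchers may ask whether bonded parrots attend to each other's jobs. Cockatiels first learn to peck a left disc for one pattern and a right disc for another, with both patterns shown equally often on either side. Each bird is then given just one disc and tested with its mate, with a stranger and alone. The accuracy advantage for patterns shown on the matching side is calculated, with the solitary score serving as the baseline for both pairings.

That baseline works only if birds withhold pecks selectively. Two-choice training can leave them pecking every time, which yields 50% accuracy on matching and mismatching trials and an automatic difference of zero. Before subtracting, compare each bird's peck rates for the two patterns in every condition. If both are near 100%, reward correct pecking and waiting with centred patterns, gradually lengthen the wait, and retest all conditions once withholding is reliable. The apparently social advantage may then emerge in solitary birds. Support for this is sparse and inconsistent, so test it in your flock.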